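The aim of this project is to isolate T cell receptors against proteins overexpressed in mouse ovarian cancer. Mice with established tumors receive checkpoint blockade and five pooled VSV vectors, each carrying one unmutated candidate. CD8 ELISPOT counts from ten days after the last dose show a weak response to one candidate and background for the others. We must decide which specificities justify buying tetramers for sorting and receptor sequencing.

Tetramer orders will wait for an additional cohort harvested about 30 days after dosing ends. Self-reactive CD8 populations may expand during antiviral contraction, so early counts at one-fifth dose could exclude our best receptor source.

We will calculate (stimulated − unstimulated spots) × 10^6 / CD8 cells plated and select specificities exceeding irrelevant-vector controls matched for date, total dose, and blockade. Remaining candidates will receive an individual, full-dose test with a late readout before exclusion. Because this timing has limited support, marginal but increasing counts will trigger a later harvest.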